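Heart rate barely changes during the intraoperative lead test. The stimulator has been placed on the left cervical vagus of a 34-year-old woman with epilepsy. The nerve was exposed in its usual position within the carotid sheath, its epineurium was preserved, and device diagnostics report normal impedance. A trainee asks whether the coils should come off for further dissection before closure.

A steady pulse arises because routine left vagal stimulation usually affects the heart very little. Further dissection is warranted in rhesus macaques, whose sympathetic trunk can adhere to or merge with the vagus and end up inside the cuff, potentially causing tachycardia. This patient is human, and her trunk normally lies behind the carotid sheath, away from the coils. Nothing in the exposure suggests otherwise. Leave the epineurium and lead as they are, complete the standard device checks, and close. Do not increase the current to provoke slowing.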